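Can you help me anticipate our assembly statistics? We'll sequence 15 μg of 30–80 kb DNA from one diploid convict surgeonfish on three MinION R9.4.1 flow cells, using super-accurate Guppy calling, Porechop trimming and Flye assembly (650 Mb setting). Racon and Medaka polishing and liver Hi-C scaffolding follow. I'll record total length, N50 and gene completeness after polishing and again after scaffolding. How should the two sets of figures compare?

A wild-type marine fish can be quite heterozygous, and Flye may retain both copies of divergent regions, inflating length and duplicated gene counts. However, any such contigs are already present after polishing, and scaffolding only orders and orients them. Provided you count unplaced sequence too, they contribute equally to both sets of figures and won't change your comparison.

Total length should stay almost identical, roughly 650–700 Mb if your size estimate is good. Scaffolding adds only gap characters: even 1,000 joins at 500 Ns each would add just 0.5 Mb.

N50 should show the big change. With decent yields, I'd roughly expect a contig N50 of several megabases, possibly above ten, rising to a scaffold N50 of about 25–30 Mb, assuming the usual 24 or so chromosomes. Contig N50 itself will hold steady or dip slightly where misjoins are broken.

Gene completeness should barely move, probably sitting in the mid to high 90s percent by BUSCO at both stages, because Hi-C neither adds genes nor corrects bases.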